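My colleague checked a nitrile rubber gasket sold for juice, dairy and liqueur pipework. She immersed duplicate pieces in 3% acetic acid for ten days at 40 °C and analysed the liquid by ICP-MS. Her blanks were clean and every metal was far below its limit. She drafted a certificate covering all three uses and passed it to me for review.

Which liquid extracts the most metal from an elastomer depends on both the element and the formulation. Lead can be over a hundred times higher in 50% ethanol than in acid, and nickel can also rise sharply, so even her wide pass could become a failure. She should expose fresh pieces to 50% ethanol under matching conditions, with ethanol blanks, then compare each element's higher result from the two liquids with its limit. Until then, the certificate should cover acidic, aqueous foods and mark dairy and liqueur use as untested.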